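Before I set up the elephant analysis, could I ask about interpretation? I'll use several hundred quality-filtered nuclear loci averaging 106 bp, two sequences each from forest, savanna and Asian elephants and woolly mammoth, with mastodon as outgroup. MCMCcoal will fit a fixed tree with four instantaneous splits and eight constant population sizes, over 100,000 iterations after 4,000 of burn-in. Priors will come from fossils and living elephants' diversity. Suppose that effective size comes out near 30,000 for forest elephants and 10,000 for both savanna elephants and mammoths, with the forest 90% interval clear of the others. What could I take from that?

The information comes from how different the two sequences within each species are. In a larger population, two lineages take longer to find a common ancestor and so accumulate more differences. A single 106 bp locus tells you almost nothing, but several hundred give you tens of kilobases and many independent genealogies. Two sequences per species can therefore resolve a threefold contrast, and such short loci suit the assumption of no recombination within them.

My first question would be whether the calibration could create the difference. The model estimates the product of population size and mutation rate, so converting to individuals depends on fossil dates and generation time. Those could shift the absolute numbers considerably, but they move all three together. To remove the contrast, forest elephants would need roughly three times the mutation rate per generation of their close relatives, which is implausible. Any residual damage in the mammoth sequences would raise their apparent diversity, so it can't explain their low figure.

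Then there are the constant sizes and clean splits. Real populations fluctuate and are subdivided, but effective size is a summary of how that history has affected coalescence. A past bottleneck in savanna elephants, or strong competition among their males, would be a possible reason for a smaller effective size and would leave the comparison intact.

So, with the usual agreement between independent chains, you can conclude that forest elephants have had a substantially larger long-term effective population size than savanna elephants or woolly mammoths, with a best estimate of about threefold, while the latter two are similar at this resolution. Report 30,000 and 10,000 as long-term effective sizes, with their intervals and the calibration used. The forest lineage has retained considerably more nuclear diversity.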